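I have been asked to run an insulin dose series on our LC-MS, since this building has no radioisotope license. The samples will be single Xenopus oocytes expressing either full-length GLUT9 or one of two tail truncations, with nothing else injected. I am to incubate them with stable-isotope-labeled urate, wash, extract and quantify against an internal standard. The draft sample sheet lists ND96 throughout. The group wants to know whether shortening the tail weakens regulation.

Changing the detector doesn't change my dependence on the oocyte's own insulin receptor. With 2 mM K⁺ in the bath, a severalfold effect could shrink to almost nothing, and I would measure three flat curves very precisely. The constructs might even come out in reverse order.

So I'll leave expression in ND96, then rinse into a version with NaCl substituted mole for mole for KCl. Cells will stay in that for 30 minutes of insulin, spanning 50 nM to 1 μM, and an hour of uptake, assuming accumulation remains linear. I'll duplicate the layout in regular ND96, with hormone-free and water-injected cells in each.

I need absolute amounts from the instrument. Normalizing everything to untreated cells would disguise any unequal baseline shift caused by dropping K⁺, and a truncation with higher basal uptake could look poorly regulated. After subtracting blanks, I'll plot both treated divided by untreated and treated minus untreated.

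I don't know how these truncations behave without K⁺, so I'll inspect their baselines first. Any ranking will apply only to its buffer.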